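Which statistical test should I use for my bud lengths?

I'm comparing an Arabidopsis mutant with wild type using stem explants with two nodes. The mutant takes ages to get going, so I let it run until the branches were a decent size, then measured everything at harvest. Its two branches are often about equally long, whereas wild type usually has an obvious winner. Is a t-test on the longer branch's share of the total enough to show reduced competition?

First find out whether the mutant's two branches grew at the same time, which means rerunning the assay and measuring both daily. No test on harvest lengths can recover that.

In some genotypes, the winner frequently quits elongating and the loser then makes up the distance. Your ratio, known as the relative growth index, ends up near 0.5 despite strong earlier suppression. This can happen often enough to drag down the mean. Waiting longer leaves more opportunity for it, although fast lines can do it too.

Allow 10–12 days, or around 19 for a slow mutant. Score explants in which at least one bud exceeds roughly 2.5 mm/day, checking that cutoff against your curves, and report what percentage qualify. Draw each explant's day-by-day path with bottom length on x and top length on y.

Does it head up the diagonal? That supports reduced competition. Does it stick to an axis? That is dominance. Does it follow an axis and then swerve toward the diagonal? That fits inhibition followed by release. Compare those proportions between genotypes. If there are no handovers, your endpoint comparison is fine.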